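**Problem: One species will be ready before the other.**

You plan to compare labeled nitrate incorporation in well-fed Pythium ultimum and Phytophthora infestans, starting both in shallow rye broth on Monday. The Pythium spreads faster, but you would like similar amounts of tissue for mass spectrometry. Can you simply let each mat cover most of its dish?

**Risk:** By 80% coverage, free amino acids are virtually gone, even though growth continues. Ph. infestans then incorporates much more nitrate, while Py. ultimum barely changes, skewing the contrast.

**Remedy:** Harvest near 20% coverage, when about half remain. Expect that on Tuesday for Pythium and Wednesday for Phytophthora. Assay free amino acids in deproteinized broth from each culture and from an uninoculated control. This detects depletion, although it has no proven edge over size alone. Try a window of 40–70% remaining, throw out cultures below it, and grow more dishes for tissue.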